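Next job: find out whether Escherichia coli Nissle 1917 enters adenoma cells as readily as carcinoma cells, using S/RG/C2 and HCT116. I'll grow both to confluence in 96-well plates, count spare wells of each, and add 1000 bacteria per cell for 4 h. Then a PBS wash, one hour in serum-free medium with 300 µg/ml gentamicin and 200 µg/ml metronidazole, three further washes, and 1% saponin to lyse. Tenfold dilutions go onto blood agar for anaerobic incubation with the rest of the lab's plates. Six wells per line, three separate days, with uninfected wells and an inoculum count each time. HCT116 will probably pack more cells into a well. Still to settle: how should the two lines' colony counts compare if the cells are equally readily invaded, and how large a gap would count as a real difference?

Because Nissle invades poorly, a few extracellular survivors could inflate its counts. However, 300 µg/ml gentamicin is roughly a hundred times the inhibitory concentration or more for susceptible E. coli, and washing plus an hour in fresh medium should remove many logs. Metronidazole adds little, but is not needed. Anaerobiosis weakens gentamicin, yet here it is specified for the plates, after killing, where E. coli grows well. Survivors are unlikely to dominate, and plating the final wash would help confirm that.

Cell number matters more. Dosing per cell gives the denser HCT116 wells more bacteria as well as more targets, so raw counts will favour them. Bacterial growth over four hours may narrow the difference in exposure, but at this large excess it should disturb uptake per cell only modestly, provided the monolayers remain attached.

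Equally invaded lines should therefore give colony counts roughly proportional to their cell numbers: twice as many HCT116 cells should yield about twice the colonies. Compare CFU per cell or percentage of inoculum recovered, which are equivalent here and should give a ratio near one. As a rough guide, a normalised gap of two- to threefold or more, consistent across all three days, would be credible, while one below twofold would be unconvincing.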